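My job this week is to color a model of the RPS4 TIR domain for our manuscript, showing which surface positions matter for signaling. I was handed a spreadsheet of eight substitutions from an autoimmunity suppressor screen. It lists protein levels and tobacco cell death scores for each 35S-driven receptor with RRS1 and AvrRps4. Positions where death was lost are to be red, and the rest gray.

Every score comes from the overexpressed full-length pair, which can conceal TIR defects. My gray positions could therefore include real signaling residues. Before coloring, I will put all eight changes into the autoactive fragment, RPS4(1–250)-GFP, and express each alone in tobacco beside wild-type fragment and GFP controls. I will blot before collapse and score around day three. A position turns red if its variant accumulates normally but reproducibly reduces death in either format. Gray requires activity in both. I will label fragment-only defects, since their importance in Arabidopsis still needs genetic confirmation.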